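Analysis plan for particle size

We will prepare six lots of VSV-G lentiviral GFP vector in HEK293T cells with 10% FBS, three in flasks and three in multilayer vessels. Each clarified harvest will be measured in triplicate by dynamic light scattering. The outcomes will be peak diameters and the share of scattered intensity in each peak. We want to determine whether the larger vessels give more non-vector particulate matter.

Primary measurements will use unfiltered samples, because this vector clusters near 400-500 nm and 0.2 µm filtration of PBS-diluted harvest removes about half the p24. Size alone will not define debris. Each lot will be diluted tenfold in calcium-free PBS both without serum, which preserves clusters, and with 10% FBS, which disperses them. We will read both promptly against matching blanks, before and after filtration, at fixed instrument settings. Any large peak that disappears with serum, with the signal above the blank surviving filtration, will be scored as vector and excluded from the debris comparison.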